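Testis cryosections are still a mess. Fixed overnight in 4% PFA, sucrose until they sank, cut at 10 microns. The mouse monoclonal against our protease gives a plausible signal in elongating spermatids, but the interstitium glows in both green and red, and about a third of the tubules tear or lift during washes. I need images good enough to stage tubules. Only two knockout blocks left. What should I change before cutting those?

Leave the knockout blocks alone until you have fixed background and adhesion on wild-type tissue. The glow in both channels is most likely Leydig cell autofluorescence, possibly with your anti-mouse secondary binding endogenous IgG. Compare an unstained section with a secondary-only one: glow in the first is autofluorescence, and anything extra comes from the secondary.

For autofluorescence, use TrueBlack or 0.1% Sudan Black B in 70% ethanol for 10 minutes after staining, avoiding detergent afterward. For IgG, block with unconjugated anti-mouse Fab fragments and use a subclass-specific secondary. If that fails, label the primary directly.

For lifting, use fresh Superfrost Plus slides, dry sections for an hour or two, and wash gently in a jar. If the tears are there before washing, try a new blade at about minus 20°C. For future blocks, nick the tunica so that fixative penetrates evenly.

Add DAPI and fluorescent peanut agglutinin, since acrosome shape is what lets you stage tubules. If morphology remains poor, stage your signal in wild-type paraffin sections, provided the antibody works after retrieval.

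Then cut one knockout block, mount wild-type sections on the same slides, and store spares at minus 80°C. Compare matching stages at identical settings, because spermatids often bind antibodies nonspecifically.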